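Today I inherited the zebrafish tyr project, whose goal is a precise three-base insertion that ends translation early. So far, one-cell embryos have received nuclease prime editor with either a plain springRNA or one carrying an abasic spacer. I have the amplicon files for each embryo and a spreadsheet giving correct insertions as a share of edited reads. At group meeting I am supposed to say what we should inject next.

A share of edited reads can grow while the number of correct alleles stays put. That matters here, because an abasic spacer cuts down scaffold read-through in zebrafish without measurably converting those products into exact ones. The gain seen in human cultures isn't something I can assume.

So I'll go back to the files and tally exact, imprecise-insertion, indel-only and unedited reads. My deciding column will be exact reads over the sum of all four. I expect the two guides to be close, although so few loci have been tested that a slight spacer advantage remains possible.

The larger opportunity is that neither guide has a homology arm. Adding one should give several times the yield, probably because it pairs with the flanking DNA and fixes the second junction. I'll propose an end-protected pegRNA whose extension runs from the scaffold through a 13-nt homology template and the reverse-complemented insert to a 10–13 nt primer-binding site. We'll inject it with editor mRNA, incubate at 32°C, and check about ten embryos one by one.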